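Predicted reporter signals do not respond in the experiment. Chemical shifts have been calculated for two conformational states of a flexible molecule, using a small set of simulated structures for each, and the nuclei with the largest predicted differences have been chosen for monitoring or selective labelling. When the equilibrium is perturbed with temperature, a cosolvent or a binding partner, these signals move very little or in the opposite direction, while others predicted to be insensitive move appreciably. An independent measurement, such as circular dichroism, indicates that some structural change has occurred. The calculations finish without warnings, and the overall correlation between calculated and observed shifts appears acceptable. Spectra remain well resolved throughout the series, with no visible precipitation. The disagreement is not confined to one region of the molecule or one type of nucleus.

Most likely, the predicted differences are dominated by sampling noise. Shifts vary strongly with local geometry, so ranking nuclei from a few structures selects accidental extremes. A good overall correlation offers little reassurance, because it mainly reflects differences between chemical environments.

The causes worth checking, in order, are these:

1. The ensembles are too small. Split each into independent halves and see whether the same reporters win. If they do not, average 100 or more decorrelated structures per state and retain differences exceeding about three standard errors. For peptides, empirical predictors such as SPARTA+ make this cheap. Select reporters on one set and confirm them on another.
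2. The perturbation changes shifts directly. Temperature, cosolvent and binding contacts can all mask or reverse a conformational response. Check referencing, subtract temperature or solvent trends measured on a rigid analogue or short fragment, and avoid exchangeable protons and contact sites.
3. The simulated states are wrong or incomplete. Circular dichroism shows that something changed, but may be reporting a different transition. Test the models against NOEs and scalar couplings, then resample with another force field or enhanced sampling if they fail.
4. The shift calculation mishandles solvation or protonation. Check the protonation state, then repeat a subset with a second functional. Discard reporters whose differences change sign. If you kept explicit waters, each snapshot freezes a different arrangement, and with only a handful the scatter can swamp the difference between states. Try continuum solvent alone, whose offsets largely cancel unless hydrogen bonding changes. This may not help every system, so check whether scatter within each state falls relative to the difference between them.

Start with the split test, which needs no new calculations. Then plot the observed shift changes against one another across each series. Straight lines are consistent with two states in fast exchange, while curvature suggests another state or competing direct effects. Finally, plot corrected observed changes against predicted differences, separately for each nucleus type. The slope estimates the population change, and a clear negative slope suggests that the equilibrium moves the other way. Remember that a 10% population change gives only a tenth of the full difference.

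If predictions remain unreliable, choose reporters empirically from signals that track the circular dichroism under two different perturbations.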